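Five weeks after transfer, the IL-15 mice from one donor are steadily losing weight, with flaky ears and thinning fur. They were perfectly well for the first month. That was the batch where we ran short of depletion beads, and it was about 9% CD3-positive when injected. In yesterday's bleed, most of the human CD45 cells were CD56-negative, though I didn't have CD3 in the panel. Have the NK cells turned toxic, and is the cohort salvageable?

This is almost certainly xenogeneic graft-versus-host disease from contaminating T cells, rather than NK toxicity. The timing, skin changes and CD56-negative expansion all fit. Affected mice are unlikely to recover.

1. Involve the vet today, weigh daily, give mash and cull at your humane endpoints.
2. Stain blood for human CD45, CD3, CD56, CD4 and CD8, including well-looking recipients. T cell dominance confirms it. Otherwise, investigate infection, particularly Corynebacterium bovis.
3. Collect spleen, liver, lung and skin at culling.
4. Keep the other donors, but treat this donor's late data as confounded and earlier data cautiously. Immunosuppression would compromise the readout too.

Next time, require under 1% CD3, ideally nearer 0.1%. If beads run short, inject fewer mice or delay. Keep CD3 in every bleed to catch outgrowth early.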